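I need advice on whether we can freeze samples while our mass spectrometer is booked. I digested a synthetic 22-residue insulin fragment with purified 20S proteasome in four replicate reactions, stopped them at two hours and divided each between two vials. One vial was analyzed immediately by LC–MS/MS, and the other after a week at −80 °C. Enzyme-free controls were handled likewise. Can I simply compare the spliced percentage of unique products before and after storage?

Yes, you can. Pooled percentages mislead when substrates differ in length, because shorter ones give proportionally more end-containing products, which are more often spliced. Different synthesis impurities can also distort comparisons. Your paired vials come from the same stopped reaction, so neither factor differs between them.

Subtract control products, apply identical search settings, and divide unique spliced products by all unique products for each vial. Report the mean frozen-minus-fresh difference across the four pairs with its confidence interval. Freezing is acceptable for this readout if that interval lies within your tolerance.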